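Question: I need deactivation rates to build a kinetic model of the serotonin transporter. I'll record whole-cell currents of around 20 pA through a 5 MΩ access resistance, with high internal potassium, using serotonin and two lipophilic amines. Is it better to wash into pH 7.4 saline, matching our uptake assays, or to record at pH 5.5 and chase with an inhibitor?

Best answer: Series resistance is the usual objection, but your numbers give a voltage error of only 0.1 mV.

Look instead at the assumption that free ligand falls to zero on washing. A cell absorbs membrane-permeant compounds and becomes a source of them once the bath is clean. Your amines can enter uncharged, drift back out and trigger further cycles. A model lacking that pathway would absorb it into falsely small release constants.

Go with the acidic bath from the start, serotonin references included. Back-diffusion can slow the decay even at pH 5.5, so follow 5 seconds of substrate, at five to ten times Km, with 100 µM cocaine, exchanging within 100 ms. Replication elsewhere has been uneven, so check against buffer washes in the same cells. The chase can bring the amines all the way to serotonin's rate, about 3 s⁻¹. If it does, assign that rate to the potassium-dependent return step, and enter it only as a lower bound on release.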